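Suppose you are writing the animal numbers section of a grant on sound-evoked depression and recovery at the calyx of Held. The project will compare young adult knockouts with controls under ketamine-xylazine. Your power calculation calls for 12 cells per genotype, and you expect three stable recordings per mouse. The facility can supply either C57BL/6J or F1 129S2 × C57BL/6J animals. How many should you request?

1. Budget for C57BL/6J mice aged 30–60 days. The hybrid's cells fire spontaneously near 60 Hz, roughly double the inbred rate, and depress too little for a recovery measurement.
2. Make the target 12 cells with spontaneous rates below 20 Hz. Wild-type depression is largest there, about 40% compared with 30% overall, so base the power calculation on that group.
3. Double the number of recordings, since only about half of wild-type cells qualify. Use mice = target cells / (quiet fraction × cells per mouse). Here, 12 / (0.5 × 3) gives eight mice. Simply dividing 12 by three would leave you with about six quiet cells.
4. Include auditory brainstem responses in the costs, so that poor hearing is not mistaken for weak depression.
5. Commit to separate genotype comparisons on either side of 20 Hz, because a combined average can hide about half of a difference.
6. Use the wild-type quiet fraction as the planning figure for the knockout. Request eight C57BL/6J mice per genotype, plus your usual allowance for failed preparations.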